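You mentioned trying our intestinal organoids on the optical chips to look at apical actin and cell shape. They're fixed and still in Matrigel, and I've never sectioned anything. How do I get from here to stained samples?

I'd free the organoids from the Matrigel, embed them in gelatin and have your electron microscopy facility cut Tokuyasu cryosections. The chip illuminates only the bottom 100 to 200 nm, so sections must lie very flat, and cutting them takes practice.

Scrape the domes into cold PBS and pipette gently with a cut, BSA-coated tip, then spin at 100 g for three minutes. Fixed Matrigel may not dissolve, so embed any stubborn pieces as they are. Resuspend in 10 to 12% gelatin at 37 °C, pellet, set on ice and cut 1 mm cubes. Infiltrate with 2.3 M sucrose overnight at 4 °C, then freeze on pins in liquid nitrogen.

Ask for 400 to 600 nm sections, collected in methylcellulose and sucrose onto poly-L-lysine-coated chips, with adjacent sections on separate chips. A toluidine blue test section will show when you've reached open lumens.

Wash in PBS at 37 °C for 20 to 30 minutes. Stain one chip with phalloidin-565 at about 150 nM for 30 minutes and the other with CellMask Deep Red at 1:2,000 for 10 minutes, since together they can leave false actin spots on the waveguide. Give both Sytox Green at 100 nM for 10 minutes to help match the sections. Rinse, mount in PBS and seal, never letting the sections dry. CellMask also binds the chip, so before recording it, illuminate through the waveguide until the background levels off.

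Check your fixative first, because phalloidin needs formaldehyde fixation and works poorly after methanol. Keep a few organoids for whole-mount confocal, which is also better for 3D cell shape.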